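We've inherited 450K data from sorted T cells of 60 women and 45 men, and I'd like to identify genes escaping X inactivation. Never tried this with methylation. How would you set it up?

I'd compare women with men at X-linked promoter CpG islands. Silenced genes have a methylated promoter on the inactive X, whereas escapees are unmethylated on both copies.

- Start from IDATs if possible, confirm sex and normalise with noob in minfi. Avoid quantile normalising X across sexes.
- Remove failed, cross-reactive and SNP-affected probes. Count each mask's X entries, since the Chen 2013 SNP list has none and a variant that destroys a CpG can mimic escape. Use a recent SNP mask such as Zhou's, expecting roughly 150 to 180 X probes at allele frequencies above 1%.
- Average island probes within about 500 bp of each transcription start site, ideally three or more, keeping promoters with male beta below 0.15.
- As starting thresholds, call escape when female beta is below 0.15 and within 0.1 of males, and inactivation at about 0.3 to 0.6. Leave the gap uncertain.
- Call each woman separately, then label genes consistent if about 80% agree, since averages hide variable escape.

Tune the cutoffs on known escapees such as KDM6A, DDX3X and EIF2S3, and compare with the Balaton 2015 consensus calls. Check whether variable calls track age, chip or T cell subset. A standard sex difference test mainly finds silenced genes, so don't rank by its p-values.

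Pseudoautosomal genes aren't on the array, and promoters without islands, including interesting immune genes such as TLR7 and CD40LG, can't be called reliably this way. For those, and for novel hits, use allele-specific expression in single cells or clones.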